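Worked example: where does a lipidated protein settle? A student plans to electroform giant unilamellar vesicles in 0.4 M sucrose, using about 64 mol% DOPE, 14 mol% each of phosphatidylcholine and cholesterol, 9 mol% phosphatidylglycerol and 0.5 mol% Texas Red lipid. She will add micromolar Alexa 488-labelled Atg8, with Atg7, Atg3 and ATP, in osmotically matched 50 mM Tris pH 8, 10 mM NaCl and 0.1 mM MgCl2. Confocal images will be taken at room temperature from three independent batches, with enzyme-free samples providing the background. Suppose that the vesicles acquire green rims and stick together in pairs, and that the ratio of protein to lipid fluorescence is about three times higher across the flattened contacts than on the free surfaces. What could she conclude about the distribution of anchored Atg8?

Let's begin with what ratio imaging needs. It is normally used on a single bilayer, with an evenly mixed lipid dye reporting how much membrane lies in each pixel. At our contacts we have two bilayers, too close to resolve, so protein brightness would double with no enrichment at all. But the Texas Red signal doubles too. We have two protein-bearing outer leaflets over two bilayers, against one over one on the free surface, so uniform coverage predicts the same ratio in both places. Her normalisation handles this.

Next we ask whether Texas Red remains a fair reference. To create the whole effect, its signal per bilayer would have to fall by about two thirds at the contact. This DOPE-rich mixture with modest cholesterol should be fluid and is unlikely to form ordered domains that exclude so much dye. Membrane orientation and energy transfer between the dyes can shift the number, but are unlikely to produce a threefold rise, and extra transfer at a tight contact would tend to lower the green signal. She can check in her existing images that contacts are roughly twice as red as similarly oriented free membrane.

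Finally, could we be seeing soluble Atg8 trapped between the vesicles? A gap some nanometres wide holds very little protein at micromolar concentration, roughly tens of molecules per square micrometre at most, and much less fluorescence than the surrounding solution contributes. Rims that stand out above the enzyme-free background point to conjugated protein.

She can conclude that anchored Atg8 is concentrated in the adhesion zones, at roughly three times its density per membrane on the free surfaces. We need no further division by two. This fits mobile Atg8-PE being retained by interactions across the contact, although the images alone do not establish the binding mechanism.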